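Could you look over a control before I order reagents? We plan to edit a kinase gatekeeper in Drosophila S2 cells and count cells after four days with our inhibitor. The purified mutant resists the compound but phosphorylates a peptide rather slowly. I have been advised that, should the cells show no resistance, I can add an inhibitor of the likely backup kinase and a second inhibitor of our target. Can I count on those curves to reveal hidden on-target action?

No. They are a reasonable probe of a sensitivity shift, but it has not been established that compensation can conceal on-target action. With Plasmodium CDPK1, where a weakened, resistant enzyme leaves cells unprotected, an inhibitor sparing the suspected backup still gives no resistance.

Start by quantifying peptide phosphorylation per amount of enzyme. Compare parental S2 cells with two independent edited clones, include an unrelated drug, and measure target inhibition in treated cells. Those controls catch clonal differences, general changes in sensitivity and failure to inhibit the kinase.

Next, assay your compounds against the suspected backup. The second target inhibitor must spare it and be resisted by your mutant enzyme, and the backup inhibitor must be selective. Calculate mutant-to-parent EC50 ratios, with confidence intervals from the log ratios, using enough repeats to distinguish a 1.5-fold change.

If extra sensitivity appears only with compounds that hit the backup, pursue increased reliance on that kinase. If only the second target inhibitor meets resistance, accept that the allele works and look for your compound's probable additional target. If neither target inhibitor meets resistance, make off-target action a leading hypothesis for the next experiments.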